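Soft agar assays are meant to reveal tumour-like growth. Yet with constant growth supplements, certain engineered breast cells form colonies whether or not their protective p53 works. Withholding supplements for three days exposes the difference, possibly by activating p53. Generous conditions can make defective and intact systems look alike.

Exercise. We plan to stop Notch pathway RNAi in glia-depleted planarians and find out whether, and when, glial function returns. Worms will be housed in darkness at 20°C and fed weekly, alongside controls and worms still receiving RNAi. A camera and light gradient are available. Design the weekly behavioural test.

Solution. Recovery will be inferred from normal performance, but an easy task can be passed without the function being restored. Undisturbed housing resembles the constant supplements: it may leave glia little neural waste to remove. Worms tested directly from it could be pronounced recovered far too early.

Even without glia, rested planarians can show nearly normal phototaxis, whereas lengthy stimulation brings out delay or failure. Each week, therefore, record a five-minute baseline, shake all groups at 50 to 100 rpm beneath a direct LED for 20 minutes, and promptly repeat the assay. Controls should hold steady and continued knockdowns should worsen. Look for the week when recovering worms withstand the challenge as controls do, and confirm glial return by staining.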